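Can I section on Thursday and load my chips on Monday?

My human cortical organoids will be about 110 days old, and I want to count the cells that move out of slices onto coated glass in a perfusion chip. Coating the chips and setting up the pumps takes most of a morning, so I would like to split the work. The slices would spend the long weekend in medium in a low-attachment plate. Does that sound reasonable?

Slices of mature brain organoids stick to coated glass when freshly cut, and in practice they fail to stick after even a few days of floating. Your long weekend is enough to leave you with nothing to count.

Split the work differently by preparing the pumps ahead and leaving the organoids whole. Some will have dead centres, but in cortical slices these usually drop out, and the living rim attaches and sprouts. On Monday, cut at 200–250 µm, give the slices 1–3 hours in the incubator, and load them straight afterwards.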